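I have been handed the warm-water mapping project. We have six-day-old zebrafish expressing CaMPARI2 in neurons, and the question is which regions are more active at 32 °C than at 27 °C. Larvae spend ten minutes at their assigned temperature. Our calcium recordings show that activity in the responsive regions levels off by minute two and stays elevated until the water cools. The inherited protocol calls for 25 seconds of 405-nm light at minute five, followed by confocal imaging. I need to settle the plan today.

Red signal accumulates wherever violet light reaches CaMPARI2 in its calcium-bound, convertible state. My maps will therefore reflect the state of the indicator during those 25 seconds. Will it represent the warm response?

Timing would worry me with a brief event, such as an escape after a tap. There, light delivered just as the movement ends can come too soon, probably because calcium and the convertible state take time to build. A short pulse starting 500-750 ms after the stimulus tends to label better than one at 250 ms. Labs have had mixed results with that, so for such a job I would check several onsets.

Here, though, activity has been on a plateau for three minutes when the light arrives, and it continues afterward. The indicator has had ample time to catch up. Shifting the exposure by half a second would sample the same state, so I will use the protocol as written.

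1. I will screen larvae for green expression in the regions of interest and split siblings randomly between temperatures.
2. I will measure the irradiance at the dish and confirm both water temperatures.
3. Both groups will get identical handling and 25 seconds of light at minute five. Because larvae can see the light, I will watch for differences in their reactions.
4. I will image red and green channels with fixed settings, at the same interval after conversion, alternating between groups.
5. I will register each brain to the atlas and calculate the red/green ratio, R, for every region.
6. For each region and fish, I will report log2(R / median control R), using the 27 °C siblings as controls.

Regions with consistently positive values will be my candidates for warmth-related activity. I can book the microscope now.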